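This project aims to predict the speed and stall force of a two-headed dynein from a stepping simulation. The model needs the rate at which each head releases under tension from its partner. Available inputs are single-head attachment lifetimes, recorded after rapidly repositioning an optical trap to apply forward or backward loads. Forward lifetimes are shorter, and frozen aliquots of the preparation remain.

The natural first attempt is to fit those lifetimes against force and feed the curves into the simulation. However, sudden loading can itself generate a directional difference, which the model would convert into forward motion. We will therefore validate the rates before predicting anything.

**Measurement.** We will test the remaining aliquots with a fixed trap and stage sweeps giving 5–6 pN/s, retaining attachments that originate at zero force. A complete motor domain without nucleotide will confirm that we can detect asymmetry.

**Rates.** For each direction, we will estimate k(F) = r(F)p(F)/S(F). Here r is the force slope during the last 200 ms of attachment, p is the rupture-force density, and S is the proportion unbroken at F. A Kolmogorov–Smirnov test will compare the directions' rupture forces.

**Prediction.** Existing rates will be retained where the protocols agree. Otherwise, ramp rates will supply the baseline model, and jump-based predictions will be labeled protocol dependent. Bootstrap resamples will be carried through to speed and stall force.

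**Limits.** Such disagreement is known from one fragment, and its mechanism is unsettled. We will investigate any mismatch by varying jump rise time.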